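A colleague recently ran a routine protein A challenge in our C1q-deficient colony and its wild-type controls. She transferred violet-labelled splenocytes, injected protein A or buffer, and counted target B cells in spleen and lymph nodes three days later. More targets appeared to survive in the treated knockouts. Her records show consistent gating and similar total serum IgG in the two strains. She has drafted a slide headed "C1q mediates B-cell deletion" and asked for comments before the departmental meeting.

Repeat the experiment with both strains given the same polyclonal IgG, and see whether the difference survives. Until then, the slide should read "Depletion is lower in the C1q-deficient strain".

Protein A works through complexes with host IgG, and lifelong C1q deficiency may change the antibodies available. That alone could explain all of her difference. Her similar totals do not exclude it, since equal amounts of different subclasses can support anything from undetectable to full depletion.

The repeat should cross strain with protein A or buffer, each with and without supplementation. If the colony cannot supply eight groups, she should favour the four receiving IgG. She should first collect blood for total IgG and subclass measurements. Each supplemented animal, including buffer controls, then receives 1 mg of human polyclonal IgG intraperitoneally from one lot. She must not swap in a monoclonal, as fatal reactions can follow challenge.

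Twenty-four hours later, she should transfer one pool of labelled cells, ideally with identifiable target and non-target B cells, and challenge four hours afterwards. Her 72-hour harvest should stay, because earlier counts may measure speed instead of extent. Terminal serum will confirm IgG levels.

For each strain and supplementation condition, she should compute 1 − (treated target recovery / mean buffer recovery) and report the strain difference with its confidence interval. Comparing buffer groups will show whether IgG itself depletes cells.

If the knockouts catch up, C1q is not required under these conditions. If they still lag, a direct role gains support. C3-deficient mice and acute complement depletion in wild-types provide independent checks.

Catching up would not prove that her knockouts had abnormal antibodies, so the pre-bleeds matter. Nor would it exclude a minor role, since the supporting evidence is slim and supplementation might obscure one. A submaximal challenge would help her look for it.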